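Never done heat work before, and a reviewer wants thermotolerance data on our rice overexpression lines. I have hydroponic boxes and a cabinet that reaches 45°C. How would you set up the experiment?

I would measure seedling recovery after 45°C, piloting the duration first.

1. Use two or three independent homozygous lines with confirmed expression, plus wild type or null segregants from similarly aged seed.
2. Grow for two weeks in Yoshida solution (pH 5.5 to 5.8, changed twice weekly) at 28°C.
3. Heat wild type for 12, 24, 48 and 72 hours at about 70% humidity. Choose a duration leaving 20 to 30% alive, or 70% if you expect sensitivity.
4. Randomise rows of 12 seedlings per genotype within each of four boxes, keeping additional boxes unheated. Match solution depths and log temperature and humidity at leaf height.
5. Recover in fresh solution for 10 to 14 days, then photograph and count plants with new leaves, since scorched seedlings often regrow.

Run it three times, analysing boxes as blocks. Days of heat can fatally dehydrate shoots even with submerged roots, so for multi-day treatments, also compare the lines in near-saturated air. An advantage that shrinks there suggests water retention contributes.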